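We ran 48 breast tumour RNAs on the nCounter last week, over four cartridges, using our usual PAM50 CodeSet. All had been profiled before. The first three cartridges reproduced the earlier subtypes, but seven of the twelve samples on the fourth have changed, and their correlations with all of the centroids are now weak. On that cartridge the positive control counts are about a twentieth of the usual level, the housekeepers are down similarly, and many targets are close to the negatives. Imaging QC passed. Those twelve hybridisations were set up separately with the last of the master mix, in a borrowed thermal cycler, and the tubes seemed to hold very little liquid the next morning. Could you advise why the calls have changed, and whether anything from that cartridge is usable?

The likeliest cause is evaporation during hybridisation, and I wouldn't report any of the twelve calls, including the five that agree. The positive controls are independent of your RNA, so their twentyfold drop points to assay failure. With targets near background, normalisation scales up noise and the nearest centroid becomes almost arbitrary. Imaging QC only shows that enough fields were read.

There are three things to check:

- An unheated lid or poorly sealed caps would best explain the lost liquid. Run water in the same tubes overnight in that cycler, weighing before and after and looking for condensation.
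- The last of the master mix may have been short or poorly mixed. Check the volumes and that Capture ProbeSet was added, and make extra next time.
- The cycler may have run the wrong temperature or time, which its log should show.

Repeat all twelve from RNA with fresh mix in your usual cycler, at 65°C with the lid at 70°C, for your usual time (at least 16 hours). Cap firmly and spin down first. If RNA is exhausted, re-extract or use the earlier calls, labelled as such.

Rescanning or renormalising won't recover the signal. Keep the files for troubleshooting, but exclude them from any shared normalisation or gene centring, where they could distort the 36 good samples.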